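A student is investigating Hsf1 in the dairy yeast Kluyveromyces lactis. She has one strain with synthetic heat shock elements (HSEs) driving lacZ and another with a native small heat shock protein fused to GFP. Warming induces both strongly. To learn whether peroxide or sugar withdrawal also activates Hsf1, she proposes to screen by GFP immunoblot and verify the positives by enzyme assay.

Question 1. How could her design reject two real responses?

Answer. Reporters that agree on heat may disagree elsewhere. In Saccharomyces cerevisiae, tagged Hsp26 and Btn2 can reveal glucose starvation while scarcely registering peroxide, and HSE-lacZ can behave the other way round. If hers are similar, peroxide fails the screen and starvation fails verification.

Question 2. What should she do instead?

Answer. She should qualify both reporters for each stress. That means exposing exponential wild-type cultures to a range of doses and durations, alongside identically handled mocks. She expresses enzyme activity per milligram of protein and GFP relative to actin, then computes fold induction = treated / mock. Each stress is thereafter measured with whichever reporter rises reproducibly. Reports are mixed even for S. cerevisiae, so only her own pilot can settle the choices for K. lactis.

Question 3. What may she conclude if just one reporter rises?

Answer. She has a candidate, and the silent reporter cannot veto it. She should mutate the HSEs in the responsive promoter and look for loss of induction, because other transcription factors could be responsible.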